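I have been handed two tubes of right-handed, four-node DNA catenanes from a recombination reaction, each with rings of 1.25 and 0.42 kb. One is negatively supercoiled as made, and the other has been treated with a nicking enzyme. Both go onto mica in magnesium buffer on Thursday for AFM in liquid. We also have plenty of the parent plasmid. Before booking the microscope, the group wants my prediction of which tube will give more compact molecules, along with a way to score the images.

A hasty answer would name the supercoiled tube, and it would probably be backwards. That answer describes DNA in solution, but I will be imaging DNA stuck to a surface.

First I need to know how much writhe survives. A closed ring keeps ΔLk = ΔTw + Wr fixed, yet adsorption can move the deficit into twist. With Mg²⁺, I expect most plectonemic crossings to vanish. I will count self-crossings on nicked and supercoiled parent plasmid in our buffer. Ni²⁺ would retain more, but Mg²⁺ makes tracing easier.

Next comes the link itself. Right-handed interlinking induces positive writhe in the large ring. Once nicked, that ring readily folds into a positive loop with the small ring around it, bunching the crossings. Negative supercoiling opposes this fold. So if my controls show few plectonemes, I predict more clustering in the nicked tube, and I must not call open molecules relaxed.

I will score shapes by counting crossing regions and the branches leaving each, using open, taut, bow-tie, clustered and unclassified categories. This comes before rejecting untraceable molecules, or I would throw away the very clusters I am counting.

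Then I will check topology where crossings are separate. I need 0.5–1 nm pixels and contour lengths within about 7% of expectation. At each crossing, the duplex whose height profile has the greater full width at half maximum lies on top. Reliability is 1 − (smaller width / larger width). I will distrust values under about 0.26 and recalibrate against hand-labeled crossings. With accuracy p per crossing, all four are right with probability about p⁴, which is under half at 80%. I will therefore flip the weakest call and see whether the topology changes.

The evidence covers only one geometry, close to ours, and the mechanism is plausible but unconfirmed. Scoring both tubes blind will test my prediction.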